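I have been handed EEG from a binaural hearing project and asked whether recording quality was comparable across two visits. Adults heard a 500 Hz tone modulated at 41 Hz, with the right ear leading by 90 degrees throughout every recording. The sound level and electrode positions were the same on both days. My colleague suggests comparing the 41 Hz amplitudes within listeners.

I would hesitate if the interaural phase switched periodically. A harmonic of the switching response could then inflate the peak near 40 Hz, and modulation near 80 Hz would make a safer check. Here the phase difference stays fixed, so there is no switching response to contribute harmonics.

I can read the 41 Hz peak as the ordinary envelope response. I will average the complex spectra for each visit, take the amplitudes and make the paired comparison as suggested, reporting its confidence interval alongside noise levels and rejection rates.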